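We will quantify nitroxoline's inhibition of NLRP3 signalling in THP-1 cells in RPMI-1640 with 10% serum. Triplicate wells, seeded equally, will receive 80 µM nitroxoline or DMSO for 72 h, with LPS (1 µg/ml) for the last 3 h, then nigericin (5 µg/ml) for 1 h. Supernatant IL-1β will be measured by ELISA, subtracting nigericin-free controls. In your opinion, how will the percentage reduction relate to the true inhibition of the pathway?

The percentage reduction will probably overstate pathway inhibition, perhaps greatly. Nitroxoline is a metal chelator that inhibits growth and kills leukaemic cells at concentrations well below 80 µM. Over 72 h, control THP-1 cells will double roughly twice, while treated cells will stall or die. Growth arrest alone could therefore lower IL-1β by roughly 75% with no NLRP3 inhibition. Equal seeding and subtracting nigericin-free controls do not correct this.

Shorten exposure to a few hours, use a dose range with confirmed viability, and stimulate equal numbers of live cells. Adding the drug after LPS priming, with TNF-α measured in parallel, would help separate inflammasome inhibition from general suppression.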